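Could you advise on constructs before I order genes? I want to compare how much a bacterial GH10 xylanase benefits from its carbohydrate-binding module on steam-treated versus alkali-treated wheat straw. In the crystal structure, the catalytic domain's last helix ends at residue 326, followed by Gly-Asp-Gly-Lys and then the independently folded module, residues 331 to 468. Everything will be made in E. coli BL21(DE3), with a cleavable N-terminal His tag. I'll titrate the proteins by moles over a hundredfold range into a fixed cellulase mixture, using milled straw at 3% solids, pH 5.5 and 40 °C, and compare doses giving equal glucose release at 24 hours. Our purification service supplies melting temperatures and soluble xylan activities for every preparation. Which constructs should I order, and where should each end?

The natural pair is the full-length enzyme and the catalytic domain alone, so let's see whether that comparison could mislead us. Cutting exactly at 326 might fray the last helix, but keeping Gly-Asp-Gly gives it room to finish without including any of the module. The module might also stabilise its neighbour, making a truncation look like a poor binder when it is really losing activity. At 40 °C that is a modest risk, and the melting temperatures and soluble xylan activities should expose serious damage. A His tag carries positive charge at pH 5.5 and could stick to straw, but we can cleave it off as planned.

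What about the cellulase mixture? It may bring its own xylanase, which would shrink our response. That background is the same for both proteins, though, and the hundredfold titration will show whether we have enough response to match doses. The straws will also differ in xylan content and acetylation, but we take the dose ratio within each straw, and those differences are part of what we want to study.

We should also consider what the deletion leaves behind. A long or sugar-coated linker might interact with straw in its own right, making it hard to separate losing the module from gaining a loose tail. Here the whole connector is only four residues, and BL21(DE3) will not glycosylate it. A protein ending in Gly-Asp-Gly is effectively the bare catalytic domain, so a second, tighter truncation would add little except a risk to the last helix.

Could the module do something besides bringing the enzyme to its substrate? It might stick to lignin or occupy surfaces that the cellulases use, and it might do so differently on the two straws. Those effects are part of the net gain or cost of carrying it, which is what our dose ratio measures. We do not need to separate them to compare that benefit.

So we order two constructs with the same mature N terminus and cleavable His tag, one ending at residue 468 and the other at Gly329, each followed directly by a stop codon. From the service's results, we confirm that both melt well above 40 °C and have comparable molar activity on soluble xylan. We then titrate as planned and divide the truncated dose by the full-length dose at equal glucose release on each straw.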